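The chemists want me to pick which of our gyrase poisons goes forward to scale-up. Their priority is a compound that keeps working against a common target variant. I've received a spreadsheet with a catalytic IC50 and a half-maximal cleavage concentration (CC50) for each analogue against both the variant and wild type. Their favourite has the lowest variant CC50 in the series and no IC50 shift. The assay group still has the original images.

I can't rank from these columns. The favourite could be exactly the compound this variant escapes: still inhibiting catalysis, but producing so little cleavage that its curve levels off almost at once. A nearly flat curve also gives a very unreliable CC50, so sorting by the smallest value may reward noise. For now, its entry reads "potency retained, sensitivity undetermined".

I'll ask for the images and check that the proteins were similarly active without drug, used at matched enzyme and DNA levels, and dosed to saturation. For each analogue I need the induced band, nicked or linear, as a share of all input plasmid. Fitting baseline + A × c^h / (CC50^h + c^h) against concentration c, with Hill slope h and separate baselines, gives me the net maximum A.

My new columns will be A itself and A(variant)/A(wild type), with replicate errors. I'll shortlist compounds that keep both substantial cleavage and potency. A severalfold loss counts against a compound however attractive its midpoint. No boundary is established, so I'd like the finalists checked in matched strains, bearing in mind that topoisomerase IV could hide a gyrase failure.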